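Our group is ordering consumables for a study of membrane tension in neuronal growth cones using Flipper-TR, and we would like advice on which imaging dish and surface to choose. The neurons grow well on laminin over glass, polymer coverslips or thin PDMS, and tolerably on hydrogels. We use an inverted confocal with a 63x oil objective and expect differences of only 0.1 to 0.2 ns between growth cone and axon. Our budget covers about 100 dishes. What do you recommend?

I would choose 35 mm dishes with #1.5H glass bottoms (170 µm), coated with poly-D-lysine and laminin. Glass gives low background and the best performance with your oil objective, which matters when growth cones yield few photons and the difference is only 0.1 to 0.2 ns.

A usual coating is 0.1 mg/mL poly-D-lysine for an hour, three water rinses, then 10 µg/mL laminin for two hours at 37 °C. Don't let the laminin dry. A 14 mm well saves reagent and cells.

Imaging-grade polymer is a good fallback if attachment proves uneven, but check its background and immersion oil compatibility. PDMS can absorb hydrophobic probes and adds aberration, while hydrogels use up working distance, so neither should be your main surface.

Membrane adhered to glass or PDMS can read about 0.25 ns shorter than free membrane, so unequal contact in growth cone and axon could mimic or hide your effect. This is uncertain in neurons, so check whether the gap persists after actin arrest and on thin polyacrylamide, where the offset seems absent.

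Buy all 100 from one lot, ideally after trying a sample. Allow about 10 for optimisation, 10 for osmotic controls and cell-free blanks, 10 for those adhesion checks, and 70 for experiments across at least three or four independent cultures.

Compare each growth cone with its own axon in the same image, pooling photons within each region and aiming for similar counts. Lipid composition can also differ between the two, so check their responses to an osmotic challenge before attributing a gap to tension.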